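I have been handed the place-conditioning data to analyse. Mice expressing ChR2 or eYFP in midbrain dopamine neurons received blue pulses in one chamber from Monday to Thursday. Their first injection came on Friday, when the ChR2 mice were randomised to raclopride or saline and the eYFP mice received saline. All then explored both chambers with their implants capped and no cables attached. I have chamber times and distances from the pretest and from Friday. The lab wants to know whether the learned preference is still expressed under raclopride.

There are no drugged eYFP mice, so I should decide whether that matters. It would if I were measuring a response to visible light in a drugged animal. A drug that lowers activity can change the reaction to the flashes themselves, and that reaction can pass for a surviving optogenetic effect. I would then need opsin-free mice given the same drug and light.

Here, the light ended on Thursday and the drug arrived on Friday, with the implants capped. No mouse ever received a pulse while drugged. The ordinary comparison will do, and I will proceed as follows.

1. I will confirm that chamber assignments were balanced and apply the planned exclusions for expression and fibre placement, blind to treatment.

2. For each mouse, I will calculate a preference score as time in the paired chamber on Friday minus time in that chamber at pretest.

3. I will compare the ChR2 saline group with the eYFP saline group. Both received light without any drug, so this tests whether conditioning required the opsin.

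4. I will estimate the mean score of the ChR2 raclopride group with a 95% confidence interval. A reliably positive score means that a preference is still expressed.

5. I will test attenuation directly by comparing the raclopride and saline ChR2 groups with Welch's t-test, reporting the difference and its interval.

6. I will inspect distance travelled, as in any place test with a dopamine antagonist. A mouse that barely moves can accumulate time in a chamber without choosing it.

If the preference remains in mice that explore adequately, I will report that it is expressed at this dose. If the intervals are wide, I will say that the answer is uncertain. I do not need to request another cohort for light delivery.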